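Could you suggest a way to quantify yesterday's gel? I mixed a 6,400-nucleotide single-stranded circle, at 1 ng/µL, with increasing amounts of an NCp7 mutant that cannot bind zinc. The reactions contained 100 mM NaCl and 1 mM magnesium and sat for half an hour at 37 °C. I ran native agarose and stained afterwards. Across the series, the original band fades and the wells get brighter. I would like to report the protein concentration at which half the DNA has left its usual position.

You can use a standard free-band depletion curve. I would plan differently for wild-type NCp7, which under these conditions packs individual circles tightly enough to run ahead of naked DNA. Scoring only the material above the free band then overlooks bound molecules. Your mutant cannot bind zinc, though, and that form aggregates DNA without accelerating it, so your straightforward reading holds.

Start with an exposure that has no saturated pixels. Draw a box around the free circle in the control, leaving out any linear contaminant, and use the same box in every lane. Subtract local background, then calculate the depleted fraction as 1 − I/I₀, where I is the sample intensity and I₀ is that of the equally loaded control.

Plot this fraction against protein concentration and interpolate at 0.5. Use the well signal only as supporting evidence, since aggregates can stain unevenly or wash out. Repeat with fresh mixtures to estimate the uncertainty. Report the result as an apparent aggregation midpoint, along with the DNA concentration, salts and incubation time, because it is not a dissociation constant.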